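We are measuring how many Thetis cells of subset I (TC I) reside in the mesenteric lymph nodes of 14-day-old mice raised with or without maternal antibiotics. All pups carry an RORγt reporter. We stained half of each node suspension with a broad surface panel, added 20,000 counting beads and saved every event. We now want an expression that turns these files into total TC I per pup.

Most people would start with RORγt+ MHCII+ CXCR6− cells and then pick out TC I. To see what that measures, follow a cell from node to file.

Suppose the nodes yield N TC I. You stain a fraction f and acquire a fraction a of that tube, where a is beads acquired divided by beads added. If a fraction p of TC I clears the reporter threshold, then:

Recorded events = N × f × a × p.

Correcting for sampling leaves N × p. TC I express the least RORγt of any Thetis subset, so p is only about a half in these nodes. Doubling is unsafe because antibiotics could change p while leaving N untouched. RORγt-Cre fate mapping also leaves most of the missed cells unlabelled. The way to remove p is to select on markers other than RORγt:

1. Take live, single CD45+ cells.
2. Remove anything positive for TCRβ, TCRγδ, CD19, B220, NK1.1, CD88 or Ly6C, or high for Siglec-F.
3. Take CXCR6− events, which excludes lymphoid tissue inducer cells.
4. Take MHCII-high events, back-gating reporter-positive TC I to place the boundary.
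5. Take all NCAM1+ events, judged against a fluorescence-minus-one control. This leaves conventional dendritic cells behind.

With E events in that gate, N = E ÷ (a × f). For your tubes:

N = E × (20,000 ÷ beads acquired) ÷ 0.5.

Now p becomes something you can measure. Set the reporter threshold on a reporter-free mouse, and give each pup's total alongside its positive and negative fractions. A p near one suggests that an RORγt gate survives upstream.

AIRE expression supports the identity of the negative cells, and sorting and sequencing tests it more firmly. The expected size of p rests on one reporter, age and site, so make those checks before extending the gate to other ages, tissues or inflamed nodes.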